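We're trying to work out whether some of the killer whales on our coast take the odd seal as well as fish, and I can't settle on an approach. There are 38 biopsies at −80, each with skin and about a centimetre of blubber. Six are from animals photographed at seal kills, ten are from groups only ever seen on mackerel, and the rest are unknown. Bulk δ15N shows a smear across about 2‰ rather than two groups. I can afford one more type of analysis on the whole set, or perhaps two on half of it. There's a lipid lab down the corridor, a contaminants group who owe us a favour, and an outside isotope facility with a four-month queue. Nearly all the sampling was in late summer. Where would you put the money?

I'd put it into PCBs and organochlorine pesticides on all 38. Seals carry far higher concentrations than mackerel, and whales accumulate them over years, so occasional seal meals can show even if none were eaten near sampling. Your skin isotopes mostly reflect the preceding few months, when everyone may have been eating fish.

Ask for individual congeners, including PCB-153, plus DDE, chlordanes and lipid content. They will probably want 100 to 200 mg of blubber, but check before cutting. Subsample frozen, take the same depth from each biopsy, and normalise to lipid, treating very lean samples cautiously. Have the 16 reference animals run first, blind. If the groups overlap after allowing for sex and age, you can redirect the remaining money.

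Sex and age are the main complication, because males accumulate contaminants while mothers offload them to calves. An old fish-eating male can resemble a seal-eating mother. Use the photo-identification catalogue and inexpensive genetic sexing of the skin, then compare log concentrations and congener patterns within classes where numbers allow. High burdens together with high δ15N would be persuasive, although low burdens in a breeding female would settle little.

Fatty acids are my fallback, and worth adding if the favour covers the contaminants. They are cheap and may reveal dietary groups, but a centimetre reaches only the outer blubber, which tracks diet weakly. Talk to both labs before extraction, since one extract may serve both.

I'd join the amino acid isotope queue only if those leave it unresolved or you suspect different feeding baselines. A little seal barely moves trophic position, even with the proline and phenylalanine equation that can suit killer whale skin, and threonine is no dependable substitute. Instead, cluster the δ15N profiles across amino acids and label the clusters with your reference animals. This may not work in every population, so check that those 16 mostly separate before trusting it on the unknowns.

I wouldn't halve the set, because your references would use 16 of the 19 places. Expect to identify likely seal eaters rather than diet percentages, and don't discard a high value from a mackerel group, since that could be exactly the whale you're looking for.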